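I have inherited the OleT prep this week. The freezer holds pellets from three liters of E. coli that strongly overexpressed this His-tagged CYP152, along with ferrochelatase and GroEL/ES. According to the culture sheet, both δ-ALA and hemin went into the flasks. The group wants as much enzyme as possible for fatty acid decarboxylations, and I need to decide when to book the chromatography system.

I'll book it for the day after lysis. Despite the supplements, around half my OleT could lack heme, and purifying immediately would leave it that way. I'll measure total protein in the clarified lysate, add 0.02 mg hemin per mg, and allow 16 hours for binding, preferably at 4 °C. Then I'll centrifuge, run Ni-NTA and desalt. That should give about 1.5 times the holoenzyme, with occupancy leveling off near 75%. Since support for this is limited and bound heme doesn't guarantee turnover, I'll check occupancy and activity against an untreated aliquot.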